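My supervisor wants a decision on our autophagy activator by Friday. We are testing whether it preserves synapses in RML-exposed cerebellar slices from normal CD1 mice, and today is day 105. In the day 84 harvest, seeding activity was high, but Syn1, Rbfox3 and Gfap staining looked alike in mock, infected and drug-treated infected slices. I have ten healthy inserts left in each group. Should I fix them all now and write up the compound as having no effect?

Keep them growing, and tell your supervisor that the answer is nine weeks away. Your infected controls have shown no damage yet, so the drug's ability to prevent it remains untested.

Similar staining on days 84–112 is expected. In wild-type slices, RML can run at roughly its speed in living mice: prions plateau at about eleven weeks, while detectable synaptic and neuronal loss takes about twenty. Unchanged Gfap tells you little, since gliosis is an unreliable early warning in culture.

From each group, fix one insert on day 112, four on day 140 and five on day 168, your primary endpoint. Healthy cultures can last that long. At three 1 mL feeds weekly, each insert kept to the end needs another 27 mL, plus overage. Start reserve cultures in case these fail.

Quantify Syn1 and Rbfox3 area across three confocal granule-layer fields per slice. First establish that untreated infected slices fall below mocks of equal age, and only then assess rescue. The onset estimate comes from little data, so if those controls still overlap on day 168, call the run inconclusive.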